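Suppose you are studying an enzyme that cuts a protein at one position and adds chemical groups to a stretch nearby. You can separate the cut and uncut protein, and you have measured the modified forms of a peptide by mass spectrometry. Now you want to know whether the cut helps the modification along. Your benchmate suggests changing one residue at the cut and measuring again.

Notice that one enzyme does both jobs. Change that residue and it may still dock, then sit there, unable to cut. Modification drops, and you blame the missing cleavage. This probably happens with O-GlcNAc transferase on HCF-1, though elsewhere it needs testing with cofactor-loaded binding assays.

So mutate the docking residues, and delete the site in a second construct. Verify that cutting stops and that the nearby stretch recruits the enzyme unaided. If both constructs are modified like the cut and uncut wild type, cleavage has little influence.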